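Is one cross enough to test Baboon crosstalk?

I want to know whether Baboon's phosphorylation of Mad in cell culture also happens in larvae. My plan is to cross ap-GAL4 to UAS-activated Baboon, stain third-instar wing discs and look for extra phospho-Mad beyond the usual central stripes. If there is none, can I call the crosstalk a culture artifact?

No. Expect that cross to remove phospho-Mad from the dorsal pouch, even though Baboon can produce it there. Searching only for extra staining would miss both facts.

Start by staining driver-only and Baboon discs in parallel and imaging at identical settings. Subtract background, then divide intensity at the normal stripe positions in the dorsal pouch by the matching ventral intensity. Include Thickveins RNAi as a reference for lost BMP signaling. A ratio below the driver-only value means the transgene inhibits that pathway.

Your crosstalk question needs different crosses, because Baboon's preferred substrate, dSmad2, restricts its phosphorylation of Mad. Drive dSmad2 RNAi with and without activated Baboon. Together they give strong phospho-Mad throughout the expression domain, which neither does alone. Then add Thickveins RNAi to the combination. The staining persists, showing that it does not depend on that BMP receptor.

Set up those crosses now, and base your crosstalk verdict on the dSmad2-depleted discs.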